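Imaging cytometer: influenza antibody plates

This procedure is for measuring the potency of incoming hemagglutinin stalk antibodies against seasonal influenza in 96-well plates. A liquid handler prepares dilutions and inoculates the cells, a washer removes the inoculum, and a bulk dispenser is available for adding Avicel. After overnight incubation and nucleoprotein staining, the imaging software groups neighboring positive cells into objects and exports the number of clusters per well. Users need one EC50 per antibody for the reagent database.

Most users first premix antibody with virus, run the washer and dispense one plain overlay everywhere. That leaves spread unopposed, and can overstate a stalk antibody's EC50 severalfold to more than tenfold.

1. Have the handler prepare a separate 0.5% Avicel overlay for each of eight threefold antibody dilutions, at final strength. This matters most, because potency can depend chiefly on antibody present while clusters grow.
2. Adsorb virus for one hour at 37°C, at a dose giving separate clusters, since merged objects are undercounted.
3. Exchange the inoculum for those overlays and leave them for 16 to 20 hours, so exposure lasts through replication.
4. Lock the minimum object size at five infected cells. Otherwise, infections that the antibody contained still count.
5. Fit 100 × (1 − treated objects / untreated objects) against log dose to obtain the EC50. Record timing and object size, because both affect it.
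6. Run continuous, overlay-only and washout schedules in triplicate for each new antibody, since evidence for skipping premixing is sparse. Skip it only where the first two agree.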